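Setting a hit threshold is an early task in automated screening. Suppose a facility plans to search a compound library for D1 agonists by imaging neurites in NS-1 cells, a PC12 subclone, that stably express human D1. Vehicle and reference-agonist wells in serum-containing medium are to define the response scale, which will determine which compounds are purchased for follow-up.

A useful threshold requires an unstimulated reference. These cells supply their own dopamine, activating D1 and producing neurites in ordinary vehicle. Growing and plating them in 10 µM haloperidol is a maintenance option, but spontaneous growth follows its removal before the assay.

Deplete the dopamine with 10 µM reserpine in library and reference wells. At 48 hours, assign 0% to reserpine plus vehicle and 100% to reserpine plus 10 µM SKF81297, which restores extension. Set the purchasing threshold on this scale, above the scatter of the reserpine-only wells.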